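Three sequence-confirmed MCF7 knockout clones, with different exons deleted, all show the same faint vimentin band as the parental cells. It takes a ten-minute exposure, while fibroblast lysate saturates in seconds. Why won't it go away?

The band is almost certainly background. MCF7 cells express little or no vimentin, and a real product should weaken or shift when you delete different exons. A ten-minute exposure will reveal even weak nonspecific binding.

- Antibody cross-reactivity is likeliest, perhaps with keratins 8 and 18, which are abundant in MCF7, with keratin 8 running close to vimentin. Try a knockout-validated monoclonal against another epitope, and omit the primary on one strip to test the secondary.
- Spillover from the fibroblast lane is possible, especially if the band fades with distance from it. Dilute that lysate about 1:100 and leave empty lanes between it and your samples.
- Contamination from skin keratin or shared buffer is less likely. It would appear in a lane containing only sample buffer, and fresh reagents should clear it.

One blot can test all three. Alongside it, run VIM qPCR on the parental cells, where I would expect a very late Ct.

The bigger issue is whether these cells suit your question, since losing a gene that is barely expressed is unlikely to do much. If you are studying vimentin induction, find a condition that clearly induces it in the parental cells and validate the clones under that condition. Otherwise, take your guides into a vimentin-rich line such as MDA-MB-231.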